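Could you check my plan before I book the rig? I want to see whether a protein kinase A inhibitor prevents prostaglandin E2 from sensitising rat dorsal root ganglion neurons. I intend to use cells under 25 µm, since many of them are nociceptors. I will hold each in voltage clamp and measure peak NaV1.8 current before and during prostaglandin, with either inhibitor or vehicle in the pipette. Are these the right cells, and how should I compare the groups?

Picking small neurons is standard, and it can fail when the readout is the minimum virtual sodium conductance for repetitive spiking. They start near that tipping point, so inflammation has little room to lower it, and larger cells are preferable.

You are measuring native current under voltage clamp, where distance from a spiking threshold does not limit the response. Keep your small cells, which commonly express NaV1.8. Use identical voltage steps and timing, monitor series resistance, and calculate each cell's change in current density. Then compare inhibitor with vehicle, accounting for baseline.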